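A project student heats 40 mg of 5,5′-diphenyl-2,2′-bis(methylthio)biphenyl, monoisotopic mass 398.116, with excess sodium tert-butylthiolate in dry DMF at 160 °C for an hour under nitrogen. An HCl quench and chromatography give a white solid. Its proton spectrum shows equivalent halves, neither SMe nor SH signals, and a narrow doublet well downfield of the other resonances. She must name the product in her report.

Most people would first try assigning the cyclic disulfide, reasoning that the dithiol formed and air oxidized it.

Question 1. Why is that reasoning insufficient?

It presumes that both sulfurs survived. These conditions can remove one and give a dibenzothiophene, which would be equally symmetrical and would also lack SMe and SH signals.

Question 2. What does the narrow doublet suggest?

Its small coupling points to the protons ortho to the central biaryl bond. Strong deshielding, judged against similarly substituted compounds, suggests that they occupy the bay of a planar ring system. Her leading candidate should be 2,8-diphenyldibenzothiophene.

Question 3. What must she measure before naming it?

She must establish the sulfur count, especially as this closure has little precedent. Accurate mass with soft ionization distinguishes the neutral dithiol at 370.085 (M − 28.031), disulfide at 368.069 (M − 30.047), and dibenzothiophene at 336.097 (M − 62.019). Sulfur analysis resolves doubts about fragmentation. For firm confirmation, she can prepare a reference from dibenzothiophene by 2,8-dibromination, Miyaura borylation, and Suzuki coupling with bromobenzene.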